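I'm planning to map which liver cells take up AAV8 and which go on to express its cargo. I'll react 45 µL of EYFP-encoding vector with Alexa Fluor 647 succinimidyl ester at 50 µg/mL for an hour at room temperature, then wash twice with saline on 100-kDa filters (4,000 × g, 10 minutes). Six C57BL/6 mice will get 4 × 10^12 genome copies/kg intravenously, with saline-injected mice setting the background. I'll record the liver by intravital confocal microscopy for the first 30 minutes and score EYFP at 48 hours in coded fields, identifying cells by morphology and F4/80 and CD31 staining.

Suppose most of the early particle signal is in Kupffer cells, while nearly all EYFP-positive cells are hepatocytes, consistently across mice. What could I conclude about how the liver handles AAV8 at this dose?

Your two readouts follow different things: the dye marks where capsid protein concentrates, while EYFP requires entry, uncoating, second-strand synthesis and transcription.

Could the Kupffer signal come from labelling? Two washes may leave some free dye, but hydrolysed Alexa 647 is very hydrophilic and mostly cleared by the kidneys, so it is unlikely to produce this pattern. Aggregates would favour macrophage capture, although your roughly 40 µM dye reaction is mild, and substantial aggregation would be needed to explain most of the signal. A quick particle-size check would cover that.

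Detection matters more for the wording. Capsids packed into Kupffer endosomes are easier to see than capsids spread through many large, autofluorescent hepatocytes, so most of the signal need not mean most of the dose.

You could conclude that, at this dose, visible early capture and productive transduction are largely separate: Kupffer cells conspicuously collect particles, while hepatocytes account for nearly all detectable expression at 48 hours. That fits Kupffer uptake being largely non-productive, provided your promoter works in macrophages. It would not show that they destroy the vector, pass it on or limit hepatocyte transduction, and 48 hours probably underestimates the eventual number of expressing hepatocytes.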